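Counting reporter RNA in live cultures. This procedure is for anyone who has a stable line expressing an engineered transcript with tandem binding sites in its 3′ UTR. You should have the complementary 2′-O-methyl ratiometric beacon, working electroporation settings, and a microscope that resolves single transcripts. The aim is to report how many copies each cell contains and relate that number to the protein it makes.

Most people first load plenty of probe, confirm that its spots overlap with FISH, and start collecting data. This seems safe because the chemistry neither recruits RNase H nor blocks ribosomes from this position. Yet the probe can increase its target's mRNA and protein, possibly by slowing decay.

1. Electroporate doses spanning 0.05-5 µM, alongside cells pulsed in buffer alone. Repeat this for every line, because some respond from around 1.6 µM and others appear unaffected.

2. Fix a portion at 5 hours and perform single-molecule FISH against the coding region, which labels the transcript independently of the array.

3. Find spots separately in each channel in three dimensions, then pair them. Report matched/FISH spots and matched/beacon spots, because only the former shows what the beacon misses.

4. Run two-color FISH on the same transcript to learn what agreement is achievable, often about three quarters. Once beacon detection flattens near that ceiling, more probe gains nothing.

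5. Measure mRNA by quantitative RT-PCR and protein by flow cytometry against the buffer-only cells, at 24 hours and at your planned readout. This is the essential control. Beacons and FISH sample the same RNA pool, so they can agree even when the probe has enlarged it.

6. Select the lowest dose on the plateau that passes step 5, with 0.4-0.8 µM as your first candidates. Regard results from higher doses in susceptible or untested lines as possibly inflated.

7. Acquire counts from 30 minutes to 5 hours after loading, since only around half the transcripts may be visible a day later.

8. For whole-cell intensity, remove autofluorescence and calculate reporter − (reference × R), where R is the unbound probe's reporter-to-reference ratio under identical imaging conditions. Verify this against spot counts because it is only semiquantitative.

The evidence behind these doses is narrow. Repeat the checks for shorter arrays, other chemistries or other delivery routes, and do not assume accurate counting of endogenous RNA.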